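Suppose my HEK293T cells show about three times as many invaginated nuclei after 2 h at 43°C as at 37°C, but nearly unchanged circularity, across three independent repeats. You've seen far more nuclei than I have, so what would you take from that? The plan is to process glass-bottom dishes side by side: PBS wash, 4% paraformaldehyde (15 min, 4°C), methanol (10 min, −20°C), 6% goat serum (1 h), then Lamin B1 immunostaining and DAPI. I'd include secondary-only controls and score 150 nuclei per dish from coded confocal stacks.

My first question is whether the two measurements actually disagree. Circularity describes the outer outline, usually from a DAPI mask or projection, whereas Lamin B1 stacks reveal narrow folds running into the interior. A nucleus can gain several such folds while keeping almost the same silhouette, so I see no conflict.

Could processing have buckled the heated nuclei? Going through the steps, I expect a brief isotonic PBS wash to do little beyond dislodging some loosely attached cells. Cold paraformaldehyde fixes more slowly than warm, and chilling can disassemble microtubules, but fifteen minutes should give some stabilisation before the methanol arrives. Methanol extracts lipids and dehydrates, making it my strongest candidate for shrinkage, yet it meets an already polymerised, partly crosslinked lamina. Serum, antibodies and DAPI come after fixation and have little power to reshape it, and the glass is common to both groups. To create a threefold difference, these shared steps would have to fold heated nuclei selectively and reproducibly while sparing their outlines. I can't strictly exclude that, but general crumpling should also reduce circularity, so I think it unlikely.

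I also wonder about that wash, since HEK293T cells detach easily and heat could loosen them further. Tripling the invaginated fraction by selection alone would require losing at least two thirds of the cells, almost all with smooth nuclei. That would be obvious in the dishes.

I would take the result as a real increase in nuclear envelope invagination after heat stress, with overall nuclear shape largely preserved. It doesn't yet tell me the mechanism or whether the change is harmful. I would proceed as planned, confirm in orthogonal views that the scored folds connect to the peripheral lamina, and report invagination frequency and circularity as separate features.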